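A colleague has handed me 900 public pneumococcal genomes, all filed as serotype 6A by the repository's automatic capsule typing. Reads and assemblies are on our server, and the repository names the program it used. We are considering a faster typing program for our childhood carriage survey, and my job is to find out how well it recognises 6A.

My answer key is somebody else's software run. In Salmonella, stored calls can depart from local runs of the same program, largely in one direction, making a second tool look worse. I can't assume the size of that effect carries over to pneumococci, so my first job is rerunning the repository's program on all 900.

Then I'll compare stored, local and new calls pairwise, as matches divided by genomes compared. Partial calls get counted separately, and suspected mixtures go aside. If conflicts pile up on one type, perhaps 6B, I'll investigate them as a group.

Borrowing the serotype of the nearest core genome match is tempting, but close relatives can carry different capsules. I'll build a tree of the disputed capsule region, including wciP for 6A versus 6B, with confirmed references and undisputed isolates. Since that distinction is tiny, I'll inspect the alignment too. Separately, I'll cluster core allele profiles and gene content.

Where local typing, capsule evidence and clustering all oppose the repository, I'll correct the key. Other disputes remain unresolved, and I'll calculate concordance with and without them. I'll request Quellung testing for any representatives we can obtain.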